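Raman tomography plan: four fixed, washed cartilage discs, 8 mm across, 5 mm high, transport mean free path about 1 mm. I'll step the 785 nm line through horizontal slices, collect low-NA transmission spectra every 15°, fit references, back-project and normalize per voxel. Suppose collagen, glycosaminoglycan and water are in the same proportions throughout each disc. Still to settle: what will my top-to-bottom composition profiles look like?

The obvious expectation is flat profiles, with the same collagen, glycosaminoglycan and water fractions at every height.

Scattering is the main thing that could upset this. The discs are about eight transport mean free paths across, so transmitted light is diffuse and each nominal slice samples tissue millimetres above and below it. Near the top and bottom, more light escapes through the flat faces before reaching the detector. Back-projection does not model that loss, so the raw component maps will probably be brightest around mid-height and dimmer towards both ends.

For this to become a false composition gradient, the loss would have to differ substantially between components. All three are excited by the same light, and their Raman photons travel through the same tissue with broadly similar scattering. Their signals therefore fall by nearly the same factor, which cancels on per-voxel normalization. Wavelength-dependent attenuation may leave a small residual, particularly if water is fitted from its distant O–H stretch band, but most of that attenuation is also shared between heights. Blurring cannot create a gradient either, because mixing regions of identical composition returns that same composition.

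The plain expectation holds. The normalized top-to-bottom profiles should be essentially flat in all four discs, with somewhat noisier values in the end slices where the signal is weakest.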